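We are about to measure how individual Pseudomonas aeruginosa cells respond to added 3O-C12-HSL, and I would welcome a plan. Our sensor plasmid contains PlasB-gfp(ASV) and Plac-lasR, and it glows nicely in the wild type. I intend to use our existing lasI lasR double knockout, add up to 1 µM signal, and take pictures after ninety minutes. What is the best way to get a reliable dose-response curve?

Switch to ΔlasI with chromosomal lasR intact. Plac-lasR can leave a double knockout unresponsive, and wild-type glow does not test that cassette. Findings differ among labs, so compare both mutants after six hours with solvent or 1 µM signal before trusting complementation.

Extend imaging to at least six hours. GFP(ASV) may have a half-life near six hours here, so it plateaus slowly and clears more slowly still.

Because 1 µM may not saturate, pilot log-spaced doses from 1 nM to at least 10 µM, confirm a plateau, then concentrate doses around the midpoint.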